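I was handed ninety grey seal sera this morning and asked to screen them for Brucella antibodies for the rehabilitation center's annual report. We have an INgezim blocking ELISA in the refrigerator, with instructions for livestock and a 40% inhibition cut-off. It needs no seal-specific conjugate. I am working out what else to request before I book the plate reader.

I need reference sera first. Livestock dilutions give false positives in dolphins, probably through nonspecific blocking, and seals might share that problem. Even the provisional dolphin dilution of 1:20 may not transfer. I will request sera from culture-confirmed seals and from dozens of previously seronegative captive seals without wild contact or compatible illness. I will run both sets in duplicate at 1:5, 1:10, 1:20 and 1:40. Among dilutions keeping every negative below 40%, I will take the one detecting the most infected seals, since overdilution loses real positives.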